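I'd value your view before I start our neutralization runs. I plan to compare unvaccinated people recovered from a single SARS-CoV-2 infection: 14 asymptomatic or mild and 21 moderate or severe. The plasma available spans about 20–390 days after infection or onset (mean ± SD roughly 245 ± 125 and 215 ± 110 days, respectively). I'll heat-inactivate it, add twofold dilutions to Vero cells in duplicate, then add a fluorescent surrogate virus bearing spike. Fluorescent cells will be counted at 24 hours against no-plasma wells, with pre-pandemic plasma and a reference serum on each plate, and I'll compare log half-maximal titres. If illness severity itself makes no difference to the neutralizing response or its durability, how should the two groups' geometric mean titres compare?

Sampling time is the first quantity to weigh, because neutralizing titres fall after infection. The milder group was sampled about 30 days later on average. With a rough half-life of 100–250 days over this mostly late window, that lowers its titre by about 8–20%, or 0.1–0.3 of a twofold dilution. Decay is faster in the first few months, so the proportion of early samples also matters. However, the broad, overlapping distributions suggest no large imbalance. A twofold bias would require the equivalent of several months' difference in late sampling.

A second consideration is that virus meets antibody in the well without preincubation. Attachment to cells then competes with neutralization. At roughly nanomolar antibody concentrations, binding takes minutes to tens of minutes, while virus reaches and enters a monolayer over tens of minutes to hours. Antibody also greatly outnumbers virions and remains present throughout. Absolute titres may be somewhat lower than with preincubation, but the shift should be similar in both groups. It would matter mainly if many samples fell below the first dilution.

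For scale, an assumed between-person spread of about threefold gives a 95% uncertainty of roughly twofold either way in the ratio for groups of 14 and 21. That comfortably exceeds the likely timing bias.

If severity has no effect, the geometric mean titres should therefore be similar, with a ratio near one and perhaps a 10–20% advantage to the moderate or severe group. Including log time since infection as a covariate is reasonable, but neither timing nor the order of addition should create a severalfold difference.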